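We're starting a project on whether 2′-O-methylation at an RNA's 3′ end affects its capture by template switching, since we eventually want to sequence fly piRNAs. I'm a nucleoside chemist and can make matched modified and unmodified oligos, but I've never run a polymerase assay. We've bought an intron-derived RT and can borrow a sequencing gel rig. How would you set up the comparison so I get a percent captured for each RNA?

Keep the RNA limiting, so that product reports the fraction captured. Make matched 26-mers differing only in the terminal 2′-O-methyl. Anneal a 5′ fluorescent DNA primer to a 3′-blocked adapter RNA, leaving a one-base DNA overhang complementary to your RNA's last base.

Preincubate 50 nM duplex, 20 nM RNA and 500 nM enzyme for 30 minutes at room temperature in 20 mM Tris pH 7.5, 200 mM NaCl, 5 mM MgCl2 and 5 mM DTT. Start with 1 mM each dNTP at 60 °C and sample from 15 seconds to 30 minutes, in triplicate, with a no-RNA control.

Quench with EDTA/SDS, digest with proteinase K, heat in formamide, run a 12% urea gel and scan. Percent captured is 100 × (product/total lane signal) × 50/20, counting double additions of your RNA twice. The enzyme can also jump onto adapter despite its block, so check the no-RNA lane at your product sizes. Subtracting that signal is only approximate, so if it's appreciable, sequence the bands and count only the share containing your RNA. Compare early points too, since plateaus can hide slower capture.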